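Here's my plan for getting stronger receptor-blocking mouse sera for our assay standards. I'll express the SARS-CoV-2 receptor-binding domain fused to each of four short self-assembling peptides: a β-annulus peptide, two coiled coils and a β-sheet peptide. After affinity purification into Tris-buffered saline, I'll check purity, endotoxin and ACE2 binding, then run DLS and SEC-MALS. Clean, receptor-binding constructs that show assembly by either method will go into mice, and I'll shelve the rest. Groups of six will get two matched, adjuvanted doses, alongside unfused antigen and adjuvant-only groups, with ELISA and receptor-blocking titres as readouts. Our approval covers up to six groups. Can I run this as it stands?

The logic is familiar: multivalent antigen crosslinks B cell receptors better, so fusions that assemble should beat the unfused domain, and those that don't should add little. Endotoxin and misfolding could confuse that comparison, but both are being checked. Six mice per group will only resolve fairly large differences, which suits a search for strong sera.

I'm less comfortable with the shelving step. Could a construct look unassembled and still give the best serum? Short peptides often associate weakly, in a way that depends on concentration and surroundings. SEC dilutes the sample and can pull such oligomers apart. Accepting DLS as an alternative helps, since it avoids that dilution and is sensitive to large particles. But both methods examine protein in Tris-buffered saline, whereas the mouse receives protein mixed with adjuvant. Adsorption to a mineral surface or crowding at an oil interface could favour contacts that never appear in buffer. The peptide might also improve retention at the injection site or supply a helper T cell epitope without assembling at all.

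A positive result isn't decisive either, because a little nonspecific aggregate can dominate DLS. And with a bulky domain attached to a small peptide, I can easily imagine most of these fusions looking unassembled. The screen could then remove useful immunogens on a measurement only loosely tied to blocking titre.

What would shelving save? Four fusions, unfused antigen and adjuvant alone make exactly six groups, so the approval already covers everything. It would spare some mice, but at the cost of leaving the real question unanswered for those constructs.

I can't predict which fusion will win, but I think the risk of discarding it is substantial enough to change one rule. I'd immunise with every clean, ACE2-binding construct, keep DLS and SEC-MALS as characterisation, and choose by receptor-blocking titre.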